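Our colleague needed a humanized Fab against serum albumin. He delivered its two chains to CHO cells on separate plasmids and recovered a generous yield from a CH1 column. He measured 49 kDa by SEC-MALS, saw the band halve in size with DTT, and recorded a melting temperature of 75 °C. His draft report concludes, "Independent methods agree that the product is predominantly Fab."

The conclusion goes beyond the evidence, because all these methods share a blind spot. Some humanized heavy-chain fragments (Fd) escape BiP by pairing with each other, even with light chain available. The secreted homodimer is stable, disulfide-linked and Fab-sized, and it binds CH1 resin, so it could explain every observation. He should obtain an intact LC-MS spectrum without reduction and search for Fd–light, Fd–Fd and light–light, correcting the summed chain masses for modifications and for 2 Da lost per disulfide. At present, he cannot say whether Fab or homodimer predominates.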